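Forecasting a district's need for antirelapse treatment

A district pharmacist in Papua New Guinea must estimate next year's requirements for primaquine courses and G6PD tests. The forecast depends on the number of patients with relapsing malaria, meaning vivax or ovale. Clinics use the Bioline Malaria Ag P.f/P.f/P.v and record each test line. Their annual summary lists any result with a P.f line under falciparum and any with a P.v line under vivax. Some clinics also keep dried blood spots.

Rebuild the species totals before forecasting. Move every result showing only T2, the falciparum pLDH line, from falciparum to "malaria positive, species unresolved". Most ovale and malariae infections appear to give exactly this pattern, so the summary can conceal patients who need relapse prevention. Type these cases by four-species PCR, apply the ovale fraction to the unresolved total, and add that estimate to the vivax count. Evidence for the cross-reaction varies among laboratories and is weakest for ovale, so verify it against local PCR results before ordering.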